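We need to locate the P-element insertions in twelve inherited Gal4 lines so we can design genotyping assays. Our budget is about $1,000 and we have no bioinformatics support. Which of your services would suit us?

Standard Sanger sequencing of inverse PCR products is the best fit. With the bench work done in your lab, twelve lines should cost roughly $500 to $800 including reagents, depending on current prices, and the analysis needs only a web browser.

1. Look up each line in FlyBase first. Many are already mapped, and Janelia and Vienna Tile lines use known attP sites.
2. Extract DNA from about 15 flies per line, digest separate aliquots with Sau3AI and HinP1I, and heat-inactivate.
3. Ligate about two flies' worth in 200 to 400 µl overnight at 4°C, since dilution favors circles.
4. Amplify both ends following the Berkeley Drosophila Genome Project protocol, checking that the primers match your vector, usually P{GawB} for enhancer traps.
5. Submit purified single bands. Sequence multiple bands separately, as they may indicate extra insertions.
6. Trim off the vector and anything beyond the first genomic restriction site, then BLAST the flank at FlyBase.
7. Confirm each site using two flanking primers and one facing out of the element. With distinct product sizes, this becomes your genotyping assay.

Try two lines first, and use splinkerette PCR for any that fail. If you can't do the bench work, request a quote for whole-genome sequencing with insertion calling included, though that may exceed your budget for all twelve.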